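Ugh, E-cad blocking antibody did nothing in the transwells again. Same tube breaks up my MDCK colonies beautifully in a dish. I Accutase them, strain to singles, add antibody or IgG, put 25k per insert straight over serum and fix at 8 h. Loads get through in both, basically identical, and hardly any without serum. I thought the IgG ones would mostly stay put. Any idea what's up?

Most likely you've already done the antibody's job for it. E-cadherin restrains MDCK cells by holding them to their neighbours, and Accutase plus straining removes those contacts. At 25k, many can reach a pore before rebuilding junctions, so both groups migrate as single cells. Your colony result shows that the antibody works, and the serum dependence shows that the transwell does too.

Let junctions form first. For a 6.5 mm insert, try about 100k cells with the same medium on both sides for 12 to 24 hours, until just confluent. Use serum-free medium if they attach and stay healthy in it, so this doubles as starvation. Then add antibody or IgG at your colony-disrupting dose, with serum-free medium above and serum below, and fix at 8 and 24 hours. Put antibody in both chambers, because tight junctions limit access from above. Fix a spare insert when treatment starts to see how many crossed during attachment, and stain it for E-cadherin at cell borders, since a negative result means little unless junctions had formed. Check another after treatment, unswabbed, for junction disruption.

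If too many cross beforehand or the monolayer resists the antibody, make small aggregates overnight in hanging drops. Pretreat them for 30 to 60 minutes and load gently without straining, with singles alongside. IgG aggregates staying put while singles cross would support this explanation. If the antibody loosens them without increasing crossing, junction loss alone may not be enough, and time-lapse tracking of your scattering colonies would be the better readout.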